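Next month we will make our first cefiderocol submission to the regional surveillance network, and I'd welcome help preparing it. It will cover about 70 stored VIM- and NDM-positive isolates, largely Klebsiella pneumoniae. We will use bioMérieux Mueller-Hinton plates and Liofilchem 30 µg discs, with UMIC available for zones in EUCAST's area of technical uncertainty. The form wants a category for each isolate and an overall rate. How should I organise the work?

Submitting the small zones directly as resistant could put your rate some 30 percentage points below what microdilution would give. For your isolates and supplies, about three quarters of zones beneath the uncertain range belong to isolates that UMIC calls susceptible. I would organise the month this way.

1. Run the discs and accept the clearly susceptible results.
2. Put every other isolate through UMIC, however small its zone, with E. coli ATCC 25922 in the run. Follow the kit instructions and the current EUCAST cutoff, taking ≤2 mg/L as susceptible.
3. Review 20–30 isolates from below the uncertain range, or all of them if there are fewer. If several are susceptible, refer a few for reference iron-depleted MICs, as it remains possible that the kit underestimates MICs. Keep it if those results support it, and otherwise move to reference microdilution.
4. Divide the total susceptible by clear zone or by MIC by the number tested.

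Submit that rate with the method used for each isolate, leaving any that still await an MIC as pending.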